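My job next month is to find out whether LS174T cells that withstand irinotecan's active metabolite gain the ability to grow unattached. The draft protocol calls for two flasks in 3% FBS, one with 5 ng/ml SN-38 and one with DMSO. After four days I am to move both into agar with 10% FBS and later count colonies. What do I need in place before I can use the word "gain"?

I need to know what the cells could do to begin with, and the DMSO flask may not tell me. Untreated LS174T grows in agar out of 10% FBS but seemingly struggles after around five days in 3%, even when the agar has 10%. SN-38 could beat that control just by preserving an existing ability.

So I'll add a third flask, untreated in 10% FBS, and keep the DMSO flask for the matched comparison. All three get the same harvest and 5,000 viable cells per well in a 96-well plate. The third should reliably yield colonies in 10 to 20 days.

Is preculture in 10% sure to give me a better baseline? No. The serum effect is backed only by anecdote, its cause is unknown, and my schedule is a day shorter. Still, checking costs one flask.

If my untreated counts agree, the draft protocol stands. If the 3% count is lower, I'll keep both controls, add SN-38 in 10% FBS, and write "gain" only if it outgrows the untreated 10% cells.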